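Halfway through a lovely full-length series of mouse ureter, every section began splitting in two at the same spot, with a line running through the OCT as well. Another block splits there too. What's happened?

You've most likely nicked the blade, or have a speck of hard debris stuck to its edge. A line that crosses the OCT and appears at the same position in another block points to the cutting equipment, so your ureter should be fine.

Work through these on a blank OCT block to spare the series:

1. Lock the handwheel and brush the blade upwards, away from the edge, to clear frozen OCT or grit. If the line persists, slide the blade sideways to an unused stretch or fit a new, prechilled one. If the split disappears or moves with the blade, you have your answer.
2. If it stays put, flip the anti-roll plate away and guide a section with a brush. An intact section means the plate is dirty or chipped. Wipe it clean and dry, then turn or replace the glass if damaged. You can finish the series with the brush if there's no spare.
3. If it still splits, check the blade holder's pressure plate for frozen debris or a burr. Clean it, or shift the holder sideways so the section misses that spot.

Keep the ureter block's orientation unchanged. After moving the blade, back the block off and approach in small steps, since one thick first cut could take much of the remaining ureter. Note how many sections you lost so the series spacing stays right.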